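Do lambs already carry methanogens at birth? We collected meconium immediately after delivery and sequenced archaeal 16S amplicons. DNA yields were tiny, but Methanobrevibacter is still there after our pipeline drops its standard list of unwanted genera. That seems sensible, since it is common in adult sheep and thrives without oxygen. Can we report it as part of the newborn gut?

You first need controls that could have detected it. Methanogen DNA can appear in extraction blanks, and standard contaminant lists overlook it because they mostly reflect bacterial work. With so little template, even a biologically sensible genus may have arrived during handling. Sequence unused collection swabs, extraction blanks, and no-template reactions with your archaeal primers, including those without bands. Compare exact variants before filtering. Recurrence across lambs with absence from controls supports a gut origin, while similar representation in controls suggests contamination. No established read percentage lets you skip this comparison.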